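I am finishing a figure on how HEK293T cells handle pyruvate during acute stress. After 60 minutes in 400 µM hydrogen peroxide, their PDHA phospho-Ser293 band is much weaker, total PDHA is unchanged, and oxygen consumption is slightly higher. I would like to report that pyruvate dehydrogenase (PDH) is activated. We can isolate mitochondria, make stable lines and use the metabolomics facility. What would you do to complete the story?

I would plan for inhibition. Peroxide can reversibly oxidize Cys488, Cys586 and Cys618 of DLAT, the E2 subunit, and this can overrule PDHA dephosphorylation. Glutamine use could explain your higher respiration. The first step below matters most.

1. Determine PDH activity per milligram of protein in mitochondria isolated with phosphatase inhibitors. Inspect every buffer, including kit components, for reductants that could erase the effect. Fix seeding density and timing, since cells can consume about 95% of the peroxide in 30 minutes.

2. Examine DLAT in parallel cultures. Lyse with N-ethylmaleimide to cap free thiols, reduce oxidized cysteines with DTT, and tag them with PEG-maleimide, clearing excess reagent between steps. Blot for DLAT alongside a sample without DTT. Look for up to three DTT-dependent shifted bands, and divide their intensities by that lane's unshifted band. On a nonreducing gel, a band near 210 kDa supports an intermolecular disulfide.

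3. Establish the cause. A deficit that survives the kinase inhibitor dichloroacetate argues against phosphorylation. Recovery with Trolox favors oxidation, although this antioxidant can also lower phosphorylation. Best of all, replace DLAT with the triple cysteine-to-serine mutant, which should withstand peroxide, whereas single mutants give only partial protection. The triple mutant starts with higher activity, so compare every line with its own untreated control.

4. Follow flux by giving carbon-13 glucose for five to ten minutes and dividing labeled citrate by labeled pyruvate. Repeat respiration with and without a glutaminase inhibitor, expecting peroxide to lower it when the inhibitor is present.

Results elsewhere have been mixed, and the mutant evidence is limited to HEK293T cells, so verify the effect in your stock and at any new dose or duration. For now, write: "Inhibitory PDHA phosphorylation decreased after peroxide. PDH activity was not assayed and may have fallen owing to DLAT oxidation."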